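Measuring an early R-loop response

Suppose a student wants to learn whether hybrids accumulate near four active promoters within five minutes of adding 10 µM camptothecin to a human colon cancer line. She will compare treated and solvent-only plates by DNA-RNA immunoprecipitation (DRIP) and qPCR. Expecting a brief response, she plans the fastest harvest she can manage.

Speed works against her. At selected loci, lysing straight after this treatment makes short-lived gains undetectable and lasting gains smaller. The suspected cause is hybrid loss near unsealed topoisomerase I nicks during extraction.

She should rinse every plate with PBS and allow 15 minutes in drug-free medium before lysis in 0.5% SDS and 62.5 µg/ml proteinase K. Because hybrids may form or lengthen during that interval, her values may differ from those at the pulse's end. She should therefore keep the interval identical across plates and state it with her results.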